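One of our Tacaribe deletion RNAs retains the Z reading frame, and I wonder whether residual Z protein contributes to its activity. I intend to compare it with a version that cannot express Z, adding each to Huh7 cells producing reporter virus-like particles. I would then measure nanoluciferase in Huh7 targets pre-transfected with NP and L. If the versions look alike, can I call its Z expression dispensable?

Huh7 targets overexpressing NP and L show little of the interference caused by Tacaribe deletion genomes, even when the supernatant carries less minigenome. Your versions could thus look alike while differing in activity. Whether a Z-dependent contribution is also concealed needs testing.

Put both supernatants and a deletion-free control onto untransfected targets as well as your planned ones, transferring at 72 hours and reading three days later. Give priority to the untransfected cells, although their counts will be much lower.

Run the control at full, one-third, one-tenth and one-thirtieth strength. Look for a graded response clearly above both L-omitted producer supernatant and spare wells measured just after the uptake wash. Without that, try area-scaled producer helper doses and titrate to the minimum giving clear counts, confirming that dilution and a proven inhibitory genome still reduce them.

Normalise both versions to the control. If they inhibit validated untransfected targets equally, treat the RNA's own Z expression as unnecessary for this effect. If the Z-deficient version inhibits less, pursue Z's contribution.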